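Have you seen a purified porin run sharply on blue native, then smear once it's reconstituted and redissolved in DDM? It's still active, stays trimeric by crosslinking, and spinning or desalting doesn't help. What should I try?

This pattern most likely comes from the reconstitution lipid. Activity and crosslinking suggest your porin is fine, but each trimer now carries a variable amount of lipid and DDM. Those mixed micelles stay in the supernatant and pass through desalting columns with the protein.

Try more DDM per lipid first. Calculate how much lipid each aliquot contains, then add DDM at 2, 5, 10 and 20 times that mass. Incubate for 30 to 60 minutes at room temperature, which most porins tolerate, spin, and add G-250 to a quarter of the detergent concentration. Load only 0.1 to 0.5 µg and silver stain or blot, since loading less also cuts the lipid.

On the same gel, run the original porin alone and mixed with dissolved empty liposomes at the matching lipid dose. If the mixture smears, lipid alone explains it. Include the original porin at your highest DDM concentration too, because excess detergent can itself distort lanes.

If titration fails, try diluting the extract tenfold in buffer with 0.5% DDM and reconcentrating before adding dye, using a 100 kDa ultrafilter to limit DDM buildup. This may not remove enough lipid, so compare with unwashed extract, and check the filtrate for lost porin. For a more thorough wash, bind the porin to an ion exchange or affinity resin, wash with about 20 volumes of 0.05% DDM buffer, elute and desalt. A smear surviving that suggests clustered trimers, so try solubilising in LDAO or octyl-POE. If you only need to confirm assembly, boiled versus unboiled SDS-PAGE works for many trimeric porins.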